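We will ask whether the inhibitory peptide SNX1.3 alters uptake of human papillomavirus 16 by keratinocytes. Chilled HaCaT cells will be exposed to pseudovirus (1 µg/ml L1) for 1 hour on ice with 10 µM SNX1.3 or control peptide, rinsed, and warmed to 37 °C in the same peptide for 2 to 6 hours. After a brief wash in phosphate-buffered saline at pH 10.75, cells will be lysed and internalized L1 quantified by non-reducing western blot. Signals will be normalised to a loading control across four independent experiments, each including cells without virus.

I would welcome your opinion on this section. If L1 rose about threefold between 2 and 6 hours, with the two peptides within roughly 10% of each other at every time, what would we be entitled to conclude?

On ice, a particle binds the cell surface or matrix but cannot enter. Rinsing removes free virus, so warming starts a single cohort on its way. HPV16 enters slowly and asynchronously over hours, making 2 to 6 hours a suitable window, and the peptide is present throughout. At harvest, particles still outside meet the alkaline wash, while those in endosomes are sheltered.

Some external particles might survive that wash and be counted as internalized. To conceal a real difference, they would have to supply much of the signal. Yet no new virus is added, so the surface pool can only shrink, and it cannot readily explain a threefold rise. Even if the entire 2-hour signal were residue, it would account for at most about a third of the 6-hour signal, and the increase would still be similar with both peptides. A sample kept on ice and stripped would measure this background, which the no-virus wells do not.

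Once inside, a particle encounters acid and proteases, so the blot shows entry minus degradation. However, L1 is still accumulating strongly, and hiding an entry defect would require a compensating change in degradation that matched at every time. That is an unlikely coincidence.

The supported conclusion is that 10 µM SNX1.3 has no substantial effect on the rate or extent of HPV16 uptake by HaCaT cells between 2 and 6 hours, relative to control peptide. Small differences within blot precision remain possible, as do effects on later trafficking and infection.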